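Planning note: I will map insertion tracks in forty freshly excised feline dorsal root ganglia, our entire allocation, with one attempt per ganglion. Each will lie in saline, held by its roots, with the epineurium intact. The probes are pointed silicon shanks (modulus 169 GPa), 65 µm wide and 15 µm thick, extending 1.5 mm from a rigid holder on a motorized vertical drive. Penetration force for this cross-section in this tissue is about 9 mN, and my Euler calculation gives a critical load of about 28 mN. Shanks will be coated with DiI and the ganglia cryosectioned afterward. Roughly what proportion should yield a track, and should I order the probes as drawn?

A track requires the shank to reach the 9 mN penetration force before it buckles. About the thin axis, the second moment of area is 65 × 15³/12, or about 18,300 µm⁴. With a modulus of 169 GPa and a length of 1.5 mm, π²EI/L² is 13.6 mN. A clamped base with a tip fixed sideways multiplies this by about 2.05, reproducing the quoted 28 mN. If the tip can move sideways, the factor is 0.25 and the critical load is only 3.4 mN.

The question is therefore whether the preparation matches the calculation. The rigid holder justifies the clamped base, the motorized drive limits misalignment, and a thin DiI coat has negligible effect on stiffness. The point may catch in the epineurium, but that only pins it to the ganglion, a rounded body lying in saline and tethered by flexible roots. If the ganglion rolls, slides or shears, the tip goes with it.

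The lateral stiffness needed is of the order of load divided by length, 9 mN over 1.5 mm, or 6 N/m. Soft tissue held only by its roots cannot be assumed to supply that, and pressing off center on a curved surface encourages rolling. The apparent threefold margin could thus be a shortfall of more than twofold. Since all forty attempts share this geometry, failures would be systematic. An exact proportion cannot be calculated without the actual restraint, but few or no tracks is a realistic outcome.

Thickening the shank would also raise the penetration force, whereas shortening it preserves the 9 mN figure. At 0.65 mm, the free-tip critical load is about 18 mN, a twofold margin at the cost of shallower tracks.

The risk of losing most of the allocation to buckling is too high to order as drawn. The probes should be ordered with about 0.65 mm of unsupported length, and penetration confirmed on comparably sheathed spare tissue in the same mount before any of the forty ganglia are used.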